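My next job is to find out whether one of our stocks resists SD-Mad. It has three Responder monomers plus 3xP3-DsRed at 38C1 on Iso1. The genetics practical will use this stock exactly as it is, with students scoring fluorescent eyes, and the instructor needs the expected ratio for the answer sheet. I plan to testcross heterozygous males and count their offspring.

Seeing DsRed at that site makes me pause. The cassette prevents this insert from weakening SD-Mad drive, even though sequencing shows extra Rsp small RNAs. Anyone asking what those RNAs can do must remove it with Cre and repeat the cross before believing a negative result.

But what will my result be used for? The students will receive the marked stock, and the answer sheet must describe that stock. If it shows full drive, that is the correct answer for their vials, whatever the reason. An excised derivative would give me a ratio for flies they will never handle, and it would lack the fluorescence they are meant to score.

The direct assay is therefore right. I will cross males carrying the marked chromosome over SD-Mad to the females used in class, with parental Iso1 over SD-Mad as a matched comparison, and calculate the fraction of offspring inheriting SD. I will leave the cassette in and give the instructor the ratio under the allele's full name.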